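When can a signal stand in for an identity? In healthy LysM-EGFP mice, neutrophils glow brightly and monocytes moderately, so brightness tells these white cells apart. In a spleen with established Listeria infection, their brightness largely overlaps, and independent surface markers are needed to say which is which.

The protein MPP8 is likewise used to locate HUSH, a gene-silencing complex, along chromosomes. Yet MPP8 has other partners, and can accumulate at sites that HUSH has left. Only the defining subunit, TASOR, shows whether the complex is there.

Each measurement is accurate, but has more possible sources than its interpreter allowed for.

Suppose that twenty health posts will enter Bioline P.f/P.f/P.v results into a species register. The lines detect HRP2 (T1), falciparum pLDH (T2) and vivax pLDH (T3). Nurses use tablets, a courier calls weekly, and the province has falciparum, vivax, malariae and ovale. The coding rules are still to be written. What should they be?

With more species present than the test names, a line may have unlisted sources, which would be recorded under the listed one. T2 resembles brightness or MPP8 in this respect. Malariae and ovale can give T2 alone, probably through shared pLDH epitopes, swelling the falciparum column while vanishing from their own. T1 supplies independent evidence, as TASOR does, but its absence cannot exclude falciparum, since some strains lack HRP2.

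Record every line separately. Code T1, with or without T2, as falciparum, and T3 alone as vivax, neither excluding coinfection. Code T2 alone, however dark, as "malaria positive, species unresolved", and leave it out of falciparum totals. Take a dried blood spot, treat promptly with falciparum covered, and send the spot for four-species PCR. Because the cross-reaction is not seen consistently between laboratories, tabulate patterns against PCR species to obtain the province's own rates.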